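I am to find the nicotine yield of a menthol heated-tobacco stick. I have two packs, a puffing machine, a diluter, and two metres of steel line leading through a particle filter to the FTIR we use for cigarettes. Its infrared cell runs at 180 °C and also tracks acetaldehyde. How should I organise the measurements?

Every sample will cross the same walls and fibres before I see it. Plenty of weak contacts can hold back a dilute compound, even on a surface never meant to bind it. Protein purifiers meet this when control beads, carrying DNA mutated to prevent binding, still capture some of the protein they want.

My unintended collector would be the line and filter, and since I measure what escapes them, I would report too little. What the beads cannot tell me is that heated-tobacco losses can grow with use, probably as condensate builds up, absorbs nicotine and releases it slowly. Neither a hot cell nor good cigarette data rules that out.

So I must keep the opening sticks, however much they look like conditioning. I'll shorten and clean the line, fit a new filter, and pilot ten sticks, plotting yield and the gap between the acetaldehyde and nicotine peaks. I'll keep only those before the gap widens or yield drops, perhaps three or four, then repeat that short run, cleaning each time.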